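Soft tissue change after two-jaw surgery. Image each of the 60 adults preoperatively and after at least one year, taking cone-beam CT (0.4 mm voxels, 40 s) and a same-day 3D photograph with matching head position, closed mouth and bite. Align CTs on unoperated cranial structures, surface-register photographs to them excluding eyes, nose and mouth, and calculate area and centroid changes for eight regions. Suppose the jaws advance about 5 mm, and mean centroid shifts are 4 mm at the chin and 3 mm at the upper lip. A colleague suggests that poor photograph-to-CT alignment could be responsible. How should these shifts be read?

For misalignment to explain these shifts, it would have to reach 3 to 4 mm, differ between the two visits and point the same way in most patients. Surface registration of a facial photograph to CT skin at this voxel size should be accurate to roughly 0.5 to 1 mm, and alignment on unoperated cranial structures to about a voxel. Combining both visits gives perhaps 1 to 1.5 mm of error for an individual. Across 60 patients, the random part contributes only about 0.2 mm or less to a mean directional shift.

A consistent bias would not average away, but the protocol leaves little room for a large one. Same-day imaging excludes changes in weight or swelling between photograph and CT, head position and bite are matched, and the mobile or poorly captured eyes, nose and mouth do not drive the fit. Any fixed difference between the instruments occurs at both visits and largely cancels. The pattern also makes anatomical sense, because the chin usually follows bone more closely than the upper lip does, and postoperative swelling has resolved by a year.

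The shifts should be read as real soft tissue changes following surgery, about 80% of the skeletal advance at the chin and 60% at the upper lip. Alignment error is much too small to account for them.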